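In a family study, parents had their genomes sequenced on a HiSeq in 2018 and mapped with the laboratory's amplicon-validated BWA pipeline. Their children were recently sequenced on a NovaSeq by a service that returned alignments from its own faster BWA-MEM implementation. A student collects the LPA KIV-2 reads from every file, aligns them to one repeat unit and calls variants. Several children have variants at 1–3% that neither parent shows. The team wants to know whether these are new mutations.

The two generations went through different initial alignment pipelines, and that must be settled before inheritance is interpreted.

**Question 1. Why does the shared realignment not make the calls comparable?**

It acts only on extracted reads. The first mapping divides reads between KIV-2 and nearly identical neighboring kringles. Reads sent elsewhere are never recovered, and wrongly included ones can mimic new mutations. Even a reimplementation of the same algorithm cannot be assumed to inherit the validated accuracy.

**Question 2. What should the student do?**

She should obtain the children's raw reads, or group their entire files by read name and convert them to paired FASTQ. She then remaps everything to the whole genome with the parents' aligner, version, options and reference. Finally, she extracts with strict, subtype-matched boundaries, keeping multimappers, and repeats the realignment and calling.

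**Question 3. What would the outcome establish?**

Calls that vanish probably reflect upstream processing, though software, settings and reference remain indistinguishable as causes. Evidence on how often this happens is limited. Surviving calls need repeat-specific amplicon confirmation in children and parents, because the instruments also differed.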